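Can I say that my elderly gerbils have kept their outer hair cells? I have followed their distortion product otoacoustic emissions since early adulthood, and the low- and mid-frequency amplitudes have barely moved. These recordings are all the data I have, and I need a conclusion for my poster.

**Best answer:** That claim could label a badly depleted cochlea as intact. Aging mice that hear well can keep almost youthful emissions despite losing around half to three quarters of the outer hair cells at the corresponding place. The apex can go first, which makes your frequencies particularly doubtful. Gerbils may differ, so check by counting cells in stained whole mounts from apex to base against the same places in young gerbils. Until then, write: "Emission amplitudes were maintained at the levels tested. Outer hair cell survival was not assessed, and substantial loss cannot be excluded."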